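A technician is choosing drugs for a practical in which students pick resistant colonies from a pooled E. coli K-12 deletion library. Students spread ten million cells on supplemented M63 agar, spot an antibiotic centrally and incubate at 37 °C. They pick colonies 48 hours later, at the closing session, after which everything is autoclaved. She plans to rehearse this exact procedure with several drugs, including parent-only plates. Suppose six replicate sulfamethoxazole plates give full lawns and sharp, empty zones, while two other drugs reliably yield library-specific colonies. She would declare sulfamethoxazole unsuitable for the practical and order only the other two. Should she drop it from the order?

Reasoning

The question is whether empty zones could misrepresent what the students would get. The medium is my first thought, because supplements such as thymidine, methionine and purines can relieve folate starvation, and para-aminobenzoate competes directly with sulfonamides. That would produce weak or hazy inhibition, though. Sharp, empty zones in full lawns show that the drug works and the cells grow on this agar.

Could resistant strains have been missed by chance? Ten million cells from a library of roughly four thousand deletions gives about 2,500 cells per strain per plate if the pool is even. Even a zone covering a small part of the plate should sample most strains many times, and six replicates make bad luck unlikely. A badly underrepresented strain would be equally scarce in class. The solvent or alkali used to dissolve the drug might kill cells at the spot, but that would hardly explain a whole empty zone, and the students would use the same preparation anyway.

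Timing is the most plausible way for real resistance to stay hidden. Sulfamethoxazole is bacteriostatic, so partly resistant mutants might survive and form colonies after several more days. Mutants with a slight advantage might also merge into the edge of the lawn. Neither helps a student who must pick a distinct colony at 48 hours, after which the plates are destroyed.

Her rehearsal reproduces the actual exercise, and the other two drugs show that the library and procedure can deliver colonies absent from parent-only plates. The result wouldn't establish that no deletion confers sulfamethoxazole resistance, but she doesn't need that claim. I'm confident it would be a sound practical decision, so yes, she should drop it and order the other two.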